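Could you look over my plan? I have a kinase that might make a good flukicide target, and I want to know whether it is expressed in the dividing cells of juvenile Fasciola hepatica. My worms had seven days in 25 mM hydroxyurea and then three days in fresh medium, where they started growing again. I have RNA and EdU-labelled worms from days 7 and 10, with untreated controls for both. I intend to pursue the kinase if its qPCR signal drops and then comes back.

After this regimen, juvenile flukes can resume growing while EdU-positive nuclei remain scarce. A true neoblast transcript should therefore still be low on day 10, and your rule could discard it.

Divide the kinase, nanos, argonaute and EdU readouts by their same-day controls. Pursue the kinase if it falls with the markers and stays down while they and EdU do. Evidence here is thin, and the transcript behaviour is inferred, so let your own counts decide. Require a comeback only at a dose where you have seen labelling return.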